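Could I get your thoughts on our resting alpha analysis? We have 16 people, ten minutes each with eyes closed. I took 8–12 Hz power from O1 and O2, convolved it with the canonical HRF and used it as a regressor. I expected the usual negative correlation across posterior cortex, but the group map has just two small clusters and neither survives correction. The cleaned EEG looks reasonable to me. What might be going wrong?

Most likely the regressor is dominated by something other than alpha fluctuations. EEG can look clean while a few movement bursts, magnified by squaring to get power, account for most of its variance. I'd work through these in order.

1. Look for residual artefact. Plot each regressor against framewise displacement, and inspect the spectrum for a real alpha peak, pulse harmonics and lines at the slice frequency or its multiples. Interpolate power across bad segments, take the log before convolving, and add motion and spike regressors to the GLM.
2. Check for drowsiness, which is common over ten minutes with eyes closed and changes the relationship between alpha and BOLD. A spectrogram will show alpha fading as theta rises. Model those stretches separately, or compare the first five minutes with the last.
3. Verify the timing. The regressor needs one value per retained volume, aligned to the scanner markers after dummy removal. Enter it under multiple regressors so SPM doesn't convolve it again. Unconvolved alpha should correlate most negatively with occipital BOLD roughly 4 to 8 s later, and a very different lag suggests an offset.
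4. Improve the alpha measure. O1 and O2 alone can be noisy, so average in Oz and the parieto-occipital channels, or use a posterior ICA component, at each person's peak frequency plus or minus 2 Hz.

The quickest way to separate these is one page per person showing the spectrogram, regressor, motion and mean occipital BOLD. Also confirm that you tested the negative contrast, and view the unthresholded map. If it has posterior holes, check the individual masks and mean EPIs, since EEG cables may darken cortex enough for SPM to exclude it. Where signal remains, refit with a lower masking threshold and an explicit brain mask. Broad negative posterior values would suggest that you mainly lack power, which is quite possible with 16 people because this coupling varies considerably between individuals.

In that case, test the mean beta in an anatomically defined occipital ROI, and report any changes made after seeing the first result. If you scan more people, add a few minutes of alternating 30 s eyes-open and eyes-closed blocks as a positive control.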